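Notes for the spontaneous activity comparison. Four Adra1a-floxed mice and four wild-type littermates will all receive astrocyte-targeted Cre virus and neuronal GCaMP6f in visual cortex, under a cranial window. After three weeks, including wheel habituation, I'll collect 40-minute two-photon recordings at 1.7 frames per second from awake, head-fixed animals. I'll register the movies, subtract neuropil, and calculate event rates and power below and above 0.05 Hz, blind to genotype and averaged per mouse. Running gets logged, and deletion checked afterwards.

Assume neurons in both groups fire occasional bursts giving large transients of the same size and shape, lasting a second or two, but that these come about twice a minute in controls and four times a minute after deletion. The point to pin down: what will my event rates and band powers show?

Let's start with what the microscope sees. We take a frame about every 0.6 seconds, so a transient lasting one or two seconds spans roughly two or three frames. Could we miss or alias events? We would lose small, brief GCaMP6f signals and clip some peaks, but these are large bursts with the same shape in both groups. We therefore catch about the same fraction in each, and aliasing redistributes the same fraction of their power. To manufacture a difference, we would need different sizes or kinetics, which we have assumed away.

Next, does doubling the rate make events merge? Even at four a minute, they average 15 seconds apart. With random timing and a one-to-two-second resolving window, we lose roughly 3 to 6% in controls and 6 to 12% after deletion. That trims a twofold ratio to about 1.9.

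What about the preparation itself? Virus, Cre and the window can inflame cortex, and the indicator buffers calcium, but both groups get all of them. With the transients specified as identical, these give us no route to hiding a doubling.

Now we can draw the spectrum. For identical, roughly independent events, power is the event rate multiplied by the spectrum of a single transient. Doubling the rate lifts the whole curve. Although two and four a minute correspond to 0.033 and 0.067 Hz, we do not get a peak crossing the 0.05 Hz boundary, because irregular bursts are not an oscillation.

So we should see close to two versus four events a minute, or about 80 versus 160 per neuron per recording. Absolute ΔF/F power should be roughly doubled both below and above 0.05 Hz, somewhat less where the noise floor contributes, particularly in the upper band. The slow-to-fast ratio should stay about the same, so the rise in both bands simply reflects more frequent bursts.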